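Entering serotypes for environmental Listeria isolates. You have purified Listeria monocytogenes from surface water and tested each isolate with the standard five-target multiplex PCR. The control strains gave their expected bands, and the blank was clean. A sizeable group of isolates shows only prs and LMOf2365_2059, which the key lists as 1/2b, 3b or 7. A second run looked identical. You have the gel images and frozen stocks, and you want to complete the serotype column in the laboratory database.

These bands come from marker genes that usually accompany a serotype, but a strain can gain or lose them while keeping its antigens. Besides the serotypes in the key, two groups give this pair. One is the 4b clone of sequence type (ST) 782, which lacks LMOf2365_1900. The other consists of 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Both occur in surface water. Your controls and second run cannot expose them, and neither can singleplex or in silico PCR, because the bands report gene content correctly.

1. Create separate fields for PCR profile, final serotype and supporting method. Leave the serotype of every two-band isolate provisional.
2. Flag pure cultures showing prs, lmo0737 and LMOf2365_2059 together, which points to 1/2a. Those bands plus LMOf2365_1900 indicate the 4b variant IVb-v1.
3. Sequence the provisional and flagged isolates. Cluster them with references of known serotype by core-genome multilocus sequence typing (MLST), ignoring the software's PCR-serogroup output. Serotype 1/2a falls in lineage II. True 1/2b and ST782 both fall in lineage I, so identify the clone as well.
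4. Alternatively, test live cultures with the full O and H antiserum panels. You need O antigens to separate 4b from 1/2b, and H antigens to separate 1/2a from 1/2b.
5. If you can afford neither, screen with seven-locus MLST or extra lineage-specific and 4b-specific targets, bearing in mind that those markers can move too. Enter anything unverified as "PCR profile IIb, serotype unconfirmed."
6. Resolve conflicts in favor of serology or core-genome assignment. Inspect the missing marker's flanking genes in the assembly to distinguish real loss from a gap.

The key works for most common clones, but no general error rate is known. To estimate yours, divide the number of reassigned isolates by the number of two-band isolates you independently checked.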